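Glance at two simulations with matching calcium depth profiles across a membrane, and you might decide that they bind calcium equally. They can differ greatly, because ions gripping lipids and ions surrounded by water occupy the same depths. Only counting direct contacts separates them. In general, a measure of location lumps true partners together with mere company.

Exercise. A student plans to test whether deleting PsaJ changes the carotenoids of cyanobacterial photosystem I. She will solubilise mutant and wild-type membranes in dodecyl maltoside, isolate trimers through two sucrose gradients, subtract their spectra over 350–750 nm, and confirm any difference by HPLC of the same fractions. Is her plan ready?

Solution. Depth in her tube is like depth in the membrane: integral and loosely associated carotenoids share it, and HPLC counts both. Carryover hid nothing in need of explanation if equal, but an excess in her wild type would look like pigment lost with PsaJ. Unlike the modeller, she can't inspect contacts directly, so she must separate the populations.

Two gradients can leave unequal loose carotenoid, producing false mutation effects at 350–520 nm. She should record the difference, dilute both samples twofold without sucrose, and rerun them together on 10–30% gradients containing 0.05% dodecyl maltoside. She should then overlay the old and new differences, assign only persistent features to integral pigments, and save HPLC for the repurified trimers.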